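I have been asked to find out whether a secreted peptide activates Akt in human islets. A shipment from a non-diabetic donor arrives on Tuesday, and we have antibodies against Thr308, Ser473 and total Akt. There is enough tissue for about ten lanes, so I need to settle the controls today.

These bands will come from tissue stressed by isolation and shipping, where chronic mTOR/S6K1 feedback on IRS proteins often uncouples receptors from Akt. Insulin or IGF-1 alone could therefore do little.

My positive control will damp mTOR while stimulating: MSDC-0160 (piloted at 10, 20 and 50 µM) plus 100 ng/mL IGF-1, for 90 minutes at 37°C in serum-containing medium. I want phospho/total Akt at both sites above vehicle and IGF-1 alone. Results differ between laboratories, so I will run each agent separately too, and drop the sensitizer if ligand reliably suffices.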